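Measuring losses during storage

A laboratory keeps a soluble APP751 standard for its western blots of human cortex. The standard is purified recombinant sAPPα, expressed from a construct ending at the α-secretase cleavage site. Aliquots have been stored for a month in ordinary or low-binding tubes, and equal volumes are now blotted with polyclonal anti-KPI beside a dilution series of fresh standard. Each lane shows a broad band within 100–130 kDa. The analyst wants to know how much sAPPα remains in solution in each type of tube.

The construct ends at the cleavage site, so this purified preparation contains no full-length APP. In brain extracts, anti-KPI signal can include both uncleaved APP and an unidentified band near 100 kDa, possibly immature APP or APLP2. Band assignment with cleavage-specific antibodies is needed there, but a purified standard presents neither ambiguity. The ordinary analysis therefore applies. Integrate the whole band, subtract local background, and read the amount from the linear part of the dilution series. Divide by the amount expected without loss to obtain sAPPα recovery for each tube type.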